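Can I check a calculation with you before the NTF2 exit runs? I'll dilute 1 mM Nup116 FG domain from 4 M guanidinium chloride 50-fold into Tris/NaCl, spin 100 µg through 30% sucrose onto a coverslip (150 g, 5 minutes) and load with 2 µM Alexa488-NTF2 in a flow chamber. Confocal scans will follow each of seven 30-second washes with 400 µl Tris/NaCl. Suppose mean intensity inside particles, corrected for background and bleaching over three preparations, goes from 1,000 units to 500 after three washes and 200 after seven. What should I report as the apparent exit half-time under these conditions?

Three washes amount to 90 seconds and leave half the signal, giving a rate constant of 0.0077 per second. Seven washes amount to 210 seconds, for which that rate predicts 198 units. The observed 200 fits a single exponential, with about 21% lost per wash.

An NTF2 molecule inside a particle hops between FG motifs, reaches the surface and is either swept away or recaptured. Because it partitions strongly into the FG phase, recapture can be substantial, so the loss depends on flow, particle size and the amount of material. This could make washout much slower than intrinsic escape, but it is properly part of an apparent half-time for this protocol.

During each scan, the molecule can still leave, but the buffer is stationary. Released NTF2 accumulates nearby and re-enters, so net loss should largely stall. Pauses would matter if they removed an amount comparable to a wash, which is unlikely when the chamber holds much less than 400 µl.

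The surrounding phase should also persist. Dilution leaves only 80 mM guanidinium chloride, which is subsequently washed out, and Nup116 FG particles are cohesive enough that substantial dissolution over minutes is unlikely. Slight erosion would mainly change their size, with little effect on mean interior intensity.

The value to report is an apparent exit half-time of about 90 seconds of cumulative washing, or three 400 µl washes at 0.8 ml per minute. The scan intervals and particle loading should accompany it, since it describes washout under these conditions and is not an intrinsic dissociation rate.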